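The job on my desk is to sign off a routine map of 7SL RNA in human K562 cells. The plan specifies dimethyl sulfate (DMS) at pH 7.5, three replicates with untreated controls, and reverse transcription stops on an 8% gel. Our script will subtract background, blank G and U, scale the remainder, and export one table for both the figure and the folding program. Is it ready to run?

I hesitate over one table doing two jobs. A model's input should contain only what the model understands, but a record trimmed to match loses whatever the assumptions overlooked. One easily overlooked thing is that cells make bases which sequencing can't distinguish from the ordinary ones.

Pseudouridine is read as U, and seems to give DMS stops more readily. Our script would delete those clues, leaving a figure in which no uridine ever reacts. Not every lab finds the association, so I'll have to test it on this RNA.

The DMS treatment can go ahead, but I want two exports. The folding file gets A and C, with G and U missing. The reported profile also shows, separately, every U and G stop reproducibly above background. I'll reserve about 30 micrograms of untreated total RNA for pseudouridine mapping with the carbodiimide CMCT, including four hours of reversal at pH 10.4 and 37 °C and a control without CMCT. Until that's done, reactive uridines get labelled "possible pseudouridine, alternatively local environment".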